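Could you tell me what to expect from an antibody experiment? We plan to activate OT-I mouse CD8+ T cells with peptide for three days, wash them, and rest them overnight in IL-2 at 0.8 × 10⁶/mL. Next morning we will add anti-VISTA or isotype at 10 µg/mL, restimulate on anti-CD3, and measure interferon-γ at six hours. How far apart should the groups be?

Between preparing your cells and testing them, you move them into different conditions for a night. Living cells keep adjusting their surface proteins during such a pause, so a step meant as housekeeping can decide whether a treatment has anything to act on.

Here the pause is a dilute rest, and the treatment needs the T cells' own VISTA. I would expect the groups to look much alike, even with an excellent antibody, and you might abandon it as inactive.

Activated mouse CD8+ cells lose surface VISTA within 24 hours of being reseeded below about 3 × 10⁶/mL, whereas dense cultures keep it for at least 72 hours. Nobody knows why. Activation tends to get the blame, but activated cells can express VISTA for over two weeks.

Count after washing and rest the cells at 3 × 10⁶ live cells/mL or more, which means at most 10 mL for 30 million cells. That threshold comes from one laboratory, so take it as a starting point. Try 200 µL per well in a 96-well plate, and keep both groups equally dense through restimulation. Finally, stain for VISTA before the rest and at the endpoint, using untreated parallel wells because your test antibody may mask detection.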